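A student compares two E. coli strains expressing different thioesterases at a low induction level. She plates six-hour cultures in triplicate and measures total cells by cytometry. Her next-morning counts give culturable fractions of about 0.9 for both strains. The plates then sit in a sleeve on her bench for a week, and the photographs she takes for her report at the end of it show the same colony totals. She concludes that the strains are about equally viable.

**1. When would next-morning counts distort such a comparison?**

They mislead when product stress delays colonies by different amounts in different strains, sometimes for about five days. Plates then need recounting until the totals stabilize.

**2. Which detail shows whether that happened here?**

A week on the bench added no colonies, so both strains had finished appearing by the first morning.

**3. What should she report?**

She should report her original fractions, calculated as overnight CFU/mL divided by total cells/mL. Her conclusion stands for these constructs under these conditions.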